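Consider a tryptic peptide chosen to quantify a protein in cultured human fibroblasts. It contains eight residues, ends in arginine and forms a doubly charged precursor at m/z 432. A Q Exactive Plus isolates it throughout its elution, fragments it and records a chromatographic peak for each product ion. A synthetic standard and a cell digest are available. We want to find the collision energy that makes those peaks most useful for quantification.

For a fixed amount injected, a fragment's area is roughly proportional to the fraction of precursors that produce it, multiplied by the fraction of those fragments that survive. Raising the energy initially helps formation but also reduces survival. The product peaks where these effects balance.

Now suppose cleavage is very easy, as is likely for a short peptide with a mobile proton. Formation levels off early, and further energy mainly reduces survival. The peak therefore moves to low energy. If it reaches or passes the lowest available setting, only its falling side can be observed.

The customary conversion from normalized to direct collision energy contains no term for ease of cleavage. For a doubly charged ion, it is CE ≈ NCE × (m/z ÷ 500) × 0.9, which gives about 21 here at NCE 27. In practice, peptides of this type usually do best at 10-12, so a search around 21 samples only the tail. That range is empirical and rests on little data, which is why the following measurements are needed.

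1. Start at direct CE 10, the instrument minimum, and raise it by 2 per injection until the loss of signal is clear.
2. Plot about ten of the largest fragment areas singly, since their stabilities differ, and also plot their sum. If 10 is highest, state that the maximum lies at the instrument limit and the optimum may be lower.
3. If NCE is also of interest, measure it in its own series, since the conversion is only nominal. Direct CE usually gives more signal.
4. Examine the fibroblast digest, because an intense fragment is of little use if another ion contributes to its peak. Select a clean quantifier and read CE from its curve, preserving enough qualifier signal to test ion ratios.
5. Measure the chosen setting and NCE 27 in triplicate to distinguish any gain from injection variability.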